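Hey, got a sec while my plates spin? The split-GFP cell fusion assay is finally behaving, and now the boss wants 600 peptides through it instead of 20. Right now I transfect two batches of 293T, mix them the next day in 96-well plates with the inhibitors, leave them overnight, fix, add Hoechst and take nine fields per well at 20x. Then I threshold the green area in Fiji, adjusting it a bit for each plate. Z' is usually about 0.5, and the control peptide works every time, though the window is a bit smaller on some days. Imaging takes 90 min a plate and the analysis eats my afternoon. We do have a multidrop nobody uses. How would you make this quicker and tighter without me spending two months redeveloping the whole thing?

I'd keep the biology as it is and change the readout: image at 4x and analyse every plate with one automated pipeline. Syncytia are big, and one or two 4x fields cover more than your nine at 20x, so expect roughly 10 to 15 minutes a plate. Reimage a few old plates first to check that Z' holds. If the signal is too dim, try four fields at 10x with 2x2 binning.

Fix the exposure and write a batch Fiji macro that subtracts background and measures green area, total green intensity and nuclear count. Set the threshold by rule, such as a few standard deviations above the pixel background of no-fusion wells. Normalise to each plate's controls, and use the counts to flag toxicity.

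The variable window probably comes from transfection, so transfect in bulk with the same DNA preps, cell density and timing. Use the Multidrop for cells, dispensing slowly onto pre-plated peptides. Strain the suspension, keep it swirled and mix the two populations at the last moment so fusion doesn't get a head start. Allow extra for priming, and rest plates for 20 minutes at room temperature to reduce edge effects. Adding PFA to 4% final with Hoechst straight into the medium saves washes that strip syncytia, provided the background is acceptable.

With eight vehicle and eight control peptide wells per plate, 600 peptides fit on eight plates, so 384-well isn't worth the redevelopment. First run one plate of alternating controls and one of your original 20 peptides. If Z' is around 0.5 or better and the ranking holds, screen at one concentration on two separate days. Follow hits with dose responses and a counterscreen with both GFP halves in the same cells.

If you have a bottom-reading plate reader, try the control plate on that too. It would be quicker still, though split GFP may be too dim.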